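A strong treatment can damage the very system used to observe it, and the damage can look like a discovery. When neuroscientists make a nerve pathway produce a protein that kills it, that protein can turn up in connected cells. It seems to have spread. Possibly, though, dying nerve endings have spilled the gene's delivery vehicle, and the recipients are making their own.

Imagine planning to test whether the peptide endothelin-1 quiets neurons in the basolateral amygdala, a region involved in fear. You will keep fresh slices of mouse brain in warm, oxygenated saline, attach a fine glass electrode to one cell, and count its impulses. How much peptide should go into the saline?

Whatever you add also reaches everything holding that cell in place, and too much could create a finding by spoiling the preparation. Where the tracing experiment depends on sound nerve endings, yours depends on steady tissue. Blood vessels in a slice can still squeeze, and at one nanomolar or more, endothelin-1 makes them do it. Recordings falter, probably because the tissue shifts, and impulses cease. You could easily mistake that for a powerful message through the neuron's own receptors.

So choose a dose too low to stir the vessels, about 200 picomolar. Watch a large vessel near the electrode, and go lower, on a fresh slice, if it narrows. Check that the electrical resistance of your connection to the cell stays within 15% of its starting value. You should be able to record for over half an hour from a neuron that fires less, but still fires.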